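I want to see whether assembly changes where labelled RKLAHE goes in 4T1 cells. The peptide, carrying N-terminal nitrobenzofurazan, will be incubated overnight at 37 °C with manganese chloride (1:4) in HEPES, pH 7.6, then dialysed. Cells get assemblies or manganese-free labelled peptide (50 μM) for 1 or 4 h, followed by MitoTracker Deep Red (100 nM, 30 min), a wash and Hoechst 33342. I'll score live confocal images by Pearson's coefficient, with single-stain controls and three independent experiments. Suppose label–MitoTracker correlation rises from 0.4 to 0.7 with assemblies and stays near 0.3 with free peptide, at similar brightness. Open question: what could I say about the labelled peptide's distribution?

An assembly reaching a 4T1 cell is probably endocytosed first and can approach mitochondria only later, which fits a correlation that grows with time. Trafficking continues during staining and washing, so the images represent somewhat more than 1 and 4 h. Both groups share that delay, and live imaging avoids redistribution by fixation.

The cell also receives manganese, which could stress mitochondria and weaken the potential that draws in MitoTracker. Dialysis removes most unbound metal, however, and partial depolarisation would usually dim the stain and reduce correlation. To produce a false 0.7, much of the dye would have to relocate to peptide-rich structures. That is unlikely and would be visible as loss of the normal mitochondrial pattern.

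Over these hours the peptide also meets proteases, so some fluorescence may come from labelled fragments. Yet the free peptide carries the same label, reaches similar brightness and stays near 0.3. Neither an inherent mitochondrial preference of the label nor better signal readily explains the difference, and the single-stain controls cover bleed-through.

The supported reading is that manganese-induced assembly shifts the labelled peptide toward greater mitochondrial colocalisation over time, from 0.4 after 1 h of exposure to 0.7 after 4 h, while free peptide remains weakly colocalised. This describes the label's position at confocal resolution. It does not mean that 70% is mitochondrial, or establish that the peptide is inside mitochondria or still assembled there.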